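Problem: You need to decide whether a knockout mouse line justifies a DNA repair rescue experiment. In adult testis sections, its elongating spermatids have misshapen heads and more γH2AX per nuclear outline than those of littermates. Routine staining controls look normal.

Declaring a repair defect now could mistake altered acrosomes for damage. Anti-γH2AX may bind acrosomes, which no-primary and sex-body controls cannot reveal. Evidence is thin and laboratories disagree, so check locally by co-staining with peanut agglutinin and inspecting single confocal planes. At stages showing overlap, measure within DAPI after excluding the acrosome plus a margin for optical blur. Otherwise, measure whole nuclei. Match developmental steps, because elongation produces genuine γH2AX. Pursue the rescue if the excess persists and both an independent antibody and TUNEL support it.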